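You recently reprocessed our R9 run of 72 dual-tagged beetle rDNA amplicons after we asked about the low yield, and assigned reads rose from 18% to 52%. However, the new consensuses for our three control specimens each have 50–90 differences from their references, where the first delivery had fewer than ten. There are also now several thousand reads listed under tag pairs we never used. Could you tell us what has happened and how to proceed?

Our reprocessing most likely assigned reads to the wrong specimens. We are sorry about this. Please set aside all the new consensuses and use the first delivery provisionally.

The usual cause is tag matching that is too permissive. With R9 error rates, allowing more mismatches lets one tag pass for another, and mixing reads from different beetles corrupts the consensus. Even well-separated tags are vulnerable, because indels bring them closer and loose searches can match flanking sequence. The unused pairs reveal only part of the problem, because mistakes that land on a valid pair look like successful assignments. We may also have admitted chimeric or joined reads that were previously rejected, or used an incorrect tag sheet.

We propose the following steps:

1. We will compare the settings and tag sheets from both analyses, including the mismatch allowance, how far into each read we searched, and whether both tags were required.

2. We will build separate consensuses from each control's original and newly added reads. If the added reads match other beetles in the run, that confirms misassignment. Reads that switch species partway or contain internal primers indicate chimeras or joined molecules. If the reads are correct, we will look at the consensus step instead.

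3. We will demultiplex again, requiring an unambiguous tag beside the primer at both ends and filtering by length. For well-separated 15-base tags, we would allow two edits, try three only for specimens below 30 reads, and resequence rather than allow four. The safe limit depends on your tags, so we will test several settings and stay below the one where the share of reads in unused pairs jumps.

4. We will try to recover reads safely by repeating the basecalling in super-accuracy mode, splitting joined reads and checking both orientations.

5. We will release new results only if the controls are at least as accurate as before and unused pairs are back near their original level. You will receive the settings and read counts per specimen.

Please send us your original tag sheet and flag any priority specimens. An assignment rate of 18% may already be sufficient, since we need at least 30 clean reads per specimen and preferably 100 or more. We can subsample your controls to see where accuracy levels off. Any specimens that remain short can be reamplified and run as a smaller pool, preferably on R10.4.1.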